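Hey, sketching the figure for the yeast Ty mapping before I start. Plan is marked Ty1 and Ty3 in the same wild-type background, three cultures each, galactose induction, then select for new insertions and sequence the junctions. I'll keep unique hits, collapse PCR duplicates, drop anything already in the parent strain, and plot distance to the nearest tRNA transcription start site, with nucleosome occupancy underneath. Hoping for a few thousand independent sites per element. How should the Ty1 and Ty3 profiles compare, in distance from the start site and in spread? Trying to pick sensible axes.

Let's follow an insertion from induction to the plot. Galactose gives us more element RNA and particles, so could that change where they land? Targeting comes from integrase contacting the Pol III machinery, with Ty3 recognising TFIIIB and Ty1 binding Pol III subunits. Those interactions remain in induced wild-type cells, and each cell acquires few insertions. Induction should change the yield far more than the pattern.

Next we select for the marker. We lose insertions that kill the cell or silence the marker, but regions upstream of tRNA genes generally tolerate them. Recombination with existing elements also gives marked cells, though those junctions mostly disappear when we subtract parental sites. Unique mapping then removes some events in repetitive flanks, which should thin the profiles without moving their peaks much.

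Duplicate removal deserves more care. With roughly 275 tRNA genes and only a few Ty3 positions at each, independent events will repeatedly hit the same base. If we collapse on junction coordinate alone, we flatten the Ty3 peak and may fall short of a few thousand distinct sites. We should keep cultures separate and use shear points or molecular tags to identify PCR copies, remembering that clonal siblings can still recur within a culture.

We should expect Ty3 to form a sharp spike within a few bases of the transcription start, in nucleosome-depleted DNA. Ty1 should spread over roughly 80 to 700 bases upstream, strongest on the first few nucleosomes, with about two peaks per nucleosome some 70 bases apart. I'd use a shared axis from −1,000 to +200 with 5 to 10 base bins, separate y-axes and occupancy underneath, plus a single-base Ty3 inset from −30 to +20. Orient everything by tRNA strand. If zero is actually the annotated mature tRNA end, the Ty3 spike will appear roughly 10 to 20 bases upstream.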